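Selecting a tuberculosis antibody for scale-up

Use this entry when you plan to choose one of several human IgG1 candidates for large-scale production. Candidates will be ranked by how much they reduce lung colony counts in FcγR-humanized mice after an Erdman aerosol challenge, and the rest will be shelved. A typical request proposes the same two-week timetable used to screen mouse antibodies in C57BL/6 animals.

1. Set the harvest at about day 21 unless counts from your humanized colony justify day 14. Without any treatment, these mice carry fewer lung bacteria than wild-type mice at two weeks, reaching the same level by four. A low baseline could compress the differences among candidates and cause you to shelve a good one.

2. Challenge with about 18 CFU, and inject 50 μg of each antibody intraperitoneally the day before and ten days after. This regimen allows lung protection to show at three weeks.

3. Run humanized isotype controls alongside the candidates. Wild-type controls could make a strain difference look like efficacy, and equal burdens at day 21 are unproven.

4. Include human IgG1 P1AM25 if available. Expect it to lower lung counts roughly tenfold, which helps you distinguish inactive candidates from an insensitive run.

5. Score each candidate as mean control log10 lung CFU minus mean treated log10 lung CFU, with a confidence interval. Leave spleens out of the ranking, because even a protective antibody may show no effect there this early.

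6. Send forward the candidate with the largest well-supported lung reduction.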